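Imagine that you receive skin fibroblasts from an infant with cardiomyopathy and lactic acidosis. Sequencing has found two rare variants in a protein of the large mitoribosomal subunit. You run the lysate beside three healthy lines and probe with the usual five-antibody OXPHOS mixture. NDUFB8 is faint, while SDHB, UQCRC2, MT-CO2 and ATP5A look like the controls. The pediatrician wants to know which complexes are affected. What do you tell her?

Many of you will say complex I alone. After all, mitoribosomes make MT-CO2, so surely it would drop if complex IV were in trouble. Yet that band can hold steady while other subunits and the enzyme's activity fall, even in fatal disease. Perhaps a little translation is enough to maintain a long-lived protein, although that idea is untested.

So tell her that complex IV is still an open question, and do two things. First, probe a second membrane for COX4. It is nuclear-encoded, but it can reveal the loss, which also rules it out as your loading control. Second, measure the respiratory chain enzyme activities.

If complex IV activity is below your reference range, it is deficient, however handsome that band looks. If COX4 is repeatedly below the control range, its abundance is reduced. You may call it unaffected in these cells only when activity and several subunits are normal.

We have too few patients to know how often MT-CO2 misleads. Believe a low band, but never let a normal one argue that the variants are harmless.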